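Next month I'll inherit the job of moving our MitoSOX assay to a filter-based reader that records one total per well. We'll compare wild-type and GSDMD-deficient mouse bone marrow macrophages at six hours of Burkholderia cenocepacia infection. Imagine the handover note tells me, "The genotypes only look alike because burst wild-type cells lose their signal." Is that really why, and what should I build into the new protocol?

I should treat that explanation as possible, since it hasn't been demonstrated. What I can rely on is that wild type lyses more, that the ordinary readings are similar, and that wild type exceeds the knockout when glycine suppresses the excess lysis. Hidden signal would fit that pattern. So would glycine holding injured cells together and extending their ROS production.

The new reader still pools the whole well, so I need the same controls whichever account is right. I'll prepare infected and uninfected wells of each genotype in two media, one plain and one containing 5 mM glycine. The glycine will go on an hour early and remain throughout. Before loading the dye, I'll save supernatant for lactate dehydrogenase and work out 100 × (sample − uninfected)/(fully lysed − uninfected). That lets me confirm that protection has brought the genotypes to the same percent release.

My report will place the results from both media side by side. I'll also reword the handover note to say that wild type reads higher when lysis is suppressed with glycine.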